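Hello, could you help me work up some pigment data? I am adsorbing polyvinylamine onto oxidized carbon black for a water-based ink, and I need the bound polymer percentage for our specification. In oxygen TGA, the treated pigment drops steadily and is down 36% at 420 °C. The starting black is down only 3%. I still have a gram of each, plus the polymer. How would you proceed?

Most people would subtract and report 33%, but that counts any pigment burning alongside the coating as polymer. Polyamine-coated nanotubes appear to burn this way despite stable blanks. Whether your black does needs checking.

First, wash away free polymer and nitrogenous additives, and dry thoroughly. Next, order replicate CHN analyses of treated pigment, starting black and the same polymer grade. From the nitrogen percentages, calculate bound polymer wt% = 100 × (N_treated − N_black)/(N_polymer − N_black).

Put that figure in your specification. If it falls well short of 33%, your pigment is probably burning early.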